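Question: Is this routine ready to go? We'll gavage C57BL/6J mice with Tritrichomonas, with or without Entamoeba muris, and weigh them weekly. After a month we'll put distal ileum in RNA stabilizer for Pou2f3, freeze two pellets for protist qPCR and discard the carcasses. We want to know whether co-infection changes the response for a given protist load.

Best answer: Your measure of load is something the animal expels. Expelled organisms can give a distorted picture of those remaining, probably because some are more easily swept out than others. Here pellets could overstate the co-infected mice's relative load, so each protist would appear less stimulating, and you would have thrown away the sample needed to check.

Save the cecal contents. Tritrichomonas can drop there while fecal copies look unchanged, and cecal burden is what tracks ileal tuft transcripts. Ileal qPCR fails too often to help, and cecal succinate can remain high despite a reduced response.

Freeze about 150 mg per mouse for ribosomal DNA qPCR, and include uninfected and amoeba-only controls. Plot Pou2f3 against cecal copies, and see whether both Tritrichomonas groups share a line before suggesting altered metabolism or immune suppression.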